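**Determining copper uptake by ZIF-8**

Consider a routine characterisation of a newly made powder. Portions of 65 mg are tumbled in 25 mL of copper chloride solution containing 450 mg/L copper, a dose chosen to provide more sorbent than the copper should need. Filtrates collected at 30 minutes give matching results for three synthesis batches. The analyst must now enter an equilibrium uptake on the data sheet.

Early uptake can exceed equilibrium uptake when a sorbent transforms in solution. ZIF-8 can shed roughly a fifth to a quarter of the copper it holds at 30 minutes, despite generous dosing and matching replicates. Reports are mixed, so test your own powder.

Filter samples at closely spaced times from 5 to 120 minutes, and again at 6 and 24 hours. Plot dissolved copper and look for a dip followed by a rise. Once several late concentrations agree, subtract their mean from the starting concentration and multiply by volume over initial sorbent mass.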